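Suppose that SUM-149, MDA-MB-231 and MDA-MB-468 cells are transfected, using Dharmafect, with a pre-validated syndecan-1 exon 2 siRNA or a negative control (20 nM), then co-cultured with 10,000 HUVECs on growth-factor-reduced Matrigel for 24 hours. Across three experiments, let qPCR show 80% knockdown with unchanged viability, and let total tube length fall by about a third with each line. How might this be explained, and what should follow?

The comparison with control siRNA cancels the effects of lipid, transfection stress and Matrigel, while unchanged viability argues against there simply being fewer living tumour cells. Two differences might still fail to cancel.

The first is the siRNA sequence. Partial matches can repress unintended transcripts, and neither prior validation nor 80% knockdown excludes this. The three lines also share the same duplex, so they could share an off-target effect. To explain the result, however, incidental silencing would have to remove a third of the network in three different genetic backgrounds without affecting viability. Seed-mediated repression is usually modest, whereas the intended target is strongly depleted and has a well-established connection to angiogenic signalling. An off-target contribution is possible at 20 nM, but is the less likely main cause.

The second is the tumour cells' own contribution to measured length. MDA-MB-231 cells can form cords on Matrigel, so altered adhesion could shorten a mixed network without any endothelial change. MDA-MB-468 cells generally form rounded clusters, however, making this a poor explanation for a similar fall with all three lines.

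The likeliest reading is therefore that tumour-cell syndecan-1 supports endothelial network formation. Its heparan sulfate chains bind and present VEGF and FGF2, its shed ectodomain can stimulate endothelial cells, and its loss may reduce the production of angiogenic factors. The next steps are to confirm loss of the protein and reproduce the effect with an independent siRNA or a resistant rescue construct. Conditioned medium applied to HUVECs alone, together with co-cultures containing labelled HUVECs, would then distinguish soluble from contact effects. Measuring VEGF-A and shed syndecan-1, and adding back whichever falls, would test the mechanism before moving to a sprouting or in vivo assay.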